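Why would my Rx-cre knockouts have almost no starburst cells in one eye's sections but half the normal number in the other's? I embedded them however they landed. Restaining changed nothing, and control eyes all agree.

My best bet is patchy recombination, sampled at different positions because the eyes weren't oriented. Rx-cre deletion can be complete in nasal retina and mosaic elsewhere, though you'll need to confirm that pattern in your colony. If starbursts survive mainly where the gene escaped deletion, sections through nasal retina could be nearly empty, while a dorsoventral cut through the optic nerve head crosses partly spared tissue. Controls would agree because their starburst density varies much less with position.

The two eyes may also really differ in how much they recombined, since each optic vesicle has its own pool of progenitors. Less likely, deletion is uniform but one region depends more on the gene. Restaining and the consistent controls make a staining fault unlikely.

The quickest check is to stain every tenth or so remaining section through both eyes and plot counts against position, using the optic nerve head as a landmark. Co-stain for the target protein, or use an in situ probe against the floxed exon. Provided starbursts normally express it at this age, positive survivors escaped deletion, while negative ones can persist without it. A Cre reporter helps, but can recombine more readily than your allele.

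For the next animals, flat-mount both retinas from three or four mutants and controls. Mark the dorsal cornea before enucleation, carry that mark into the retina with a cut, and keep left and right separate so you can identify the nasal side. Fix for 30 to 60 minutes in 4% PFA, incubate in anti-ChAT for three to five days at 4°C, and count central and peripheral fields in each quadrant, scoring the INL and ganglion cell layer separately. Irregular patches suggest mosaicism, different whole-retina totals show true asymmetry, and the same depleted quadrant every time suggests regional Cre activity or gene requirement. Adding SOX2 helps distinguish missing cells from lost ChAT expression.

Map deletion with the target stain or reporter before counting. If nasal retina is fully deleted, make it your primary comparison against matched control fields, and cut any future sections nasotemporally. Report the other regions separately, since escaped cells dilute the effect.

If it is mosaicism, a flox/null cross should make deletion more complete, because only one allele has to recombine. Meanwhile, keep both eyes in the analysis and average them per mouse, bearing in mind that this probably understates the loss in deleted tissue.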